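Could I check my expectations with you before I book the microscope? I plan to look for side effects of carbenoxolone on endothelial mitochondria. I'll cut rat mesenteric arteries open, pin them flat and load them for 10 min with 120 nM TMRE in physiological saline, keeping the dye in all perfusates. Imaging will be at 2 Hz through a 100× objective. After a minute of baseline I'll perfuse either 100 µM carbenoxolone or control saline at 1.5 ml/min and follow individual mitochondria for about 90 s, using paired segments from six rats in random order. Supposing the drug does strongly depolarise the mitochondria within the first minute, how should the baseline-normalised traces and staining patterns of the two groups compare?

Let's start with the dye. TMRE is a cation that equilibrates across both the plasma membrane and the inner mitochondrial membrane, so we should ask whether a surface effect could mimic your result. A 20 mV plasma membrane depolarisation would roughly halve mitochondrial loading at equilibrium. However, dye must leave the cell for that to happen, which generally takes minutes, and we would see mitochondria and cytosol dim together with their contrast preserved. That is unlikely to imitate a collapse within a minute.

We should also consider self-quenching, since 120 nM is high enough for some to occur. Released dye could then briefly brighten the whole cell. But at 100× we resolve individual mitochondria, and strong depolarisation will empty them well beyond any quenching range, so this could blur the onset without reversing the outcome.

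We therefore expect control traces to stay near 1, perhaps with slight bleaching, and the mitochondria to remain crisp. With carbenoxolone, mitochondrial traces should fall well below their paired controls within about a minute of drug arrival, while punctate staining gives way to a diffuse cytosolic glow that then fades. Keep the regions tight around mitochondria, allow for the perfusion delay, and book the microscope.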